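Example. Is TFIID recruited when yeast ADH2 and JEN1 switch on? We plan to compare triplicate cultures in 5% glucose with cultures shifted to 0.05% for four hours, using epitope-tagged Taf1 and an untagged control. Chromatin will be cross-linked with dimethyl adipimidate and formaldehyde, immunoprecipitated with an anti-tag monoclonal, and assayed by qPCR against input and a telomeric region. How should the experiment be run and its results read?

The notable detail is the pair of cross-linkers. Formaldehyde bridges very short distances and can capture large promoter complexes inefficiently. Dimethyl adipimidate links protein amines over a longer span, helping to hold Taf1 to neighbours that are fixed to DNA. Could the extra cross-linking create apparent recruitment? It may raise background, but both glucose conditions receive the same treatment, and the untagged strain and telomeric region measure nonspecific recovery. It is a suitable choice for this question.

Grow tagged and untagged strains in triplicate to early log phase in 5% glucose. Fix part of each culture, then wash the remainder into 0.05% glucose and fix it four hours later. Keep an unfixed aliquot at each point to confirm ADH2 and JEN1 induction by RT-qPCR. Use fresh dimethyl adipimidate in an amine-free buffer, keeping each sample at its own glucose concentration until fixed. Follow with formaldehyde, using identical timings throughout, and quench with glycine.

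Shear the chromatin to roughly 200 to 500 base pairs, reserve input, and immunoprecipitate equal amounts. Wash, reverse the cross-links and purify the DNA. Run qPCR with primers at the two core promoters and the telomeric region. A ribosomal protein gene promoter in high glucose makes a good positive control for Taf1 recovery.

For each culture, calculate percent input at each promoter and divide by percent input at the telomere. Compare the shifted and repressed values across the three biological replicates.

A reproducible increase in the tagged strain, with the untagged strain remaining at background, means that TFIID is recruited as that gene switches on. If the gene is induced and the positive control works but promoter enrichment stays flat, there is no detectable increase in TFIID occupancy at four hours. Score ADH2 and JEN1 separately, since they need not behave alike.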